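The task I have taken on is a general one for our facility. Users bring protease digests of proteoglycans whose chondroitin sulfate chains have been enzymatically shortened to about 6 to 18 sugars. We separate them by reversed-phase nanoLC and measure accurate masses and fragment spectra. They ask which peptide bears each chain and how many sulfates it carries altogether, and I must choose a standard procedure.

Each measurement begins with a glycopeptide being sprayed and weighed whole, and only afterward is it broken by collisions. I should not assume that both steps are equally damaging. HCD can remove every sulfate, yet gentle positive nanospray appears to remove few. Defaulting to negative mode would sacrifice peptide sequencing, and alternating polarities would cost scans, to address a loss that seems small.

Our standard will be a single positive acquisition, sprayed near 1.8 kV, with high-resolution MS1 and HCD. Once the fragments identify the peptide, I will return to the neutral monoisotopic precursor mass. I will deduct the peptide, adducts, other modifications including any phosphate, 993.2809 for the unsaturated hexasaccharide, and 379.1115 for each further disaccharide. The remainder should be a whole multiple of 79.9568, and that multiple is the sulfate total, provided the composition matches within 10 ppm.

Because experience comes from one instrument configuration, I will inspect bikunin or decorin whenever present, expecting roughly one sulfate per GalNAc near the linker. A large shortfall means gentler source settings and treating earlier totals as minimums.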